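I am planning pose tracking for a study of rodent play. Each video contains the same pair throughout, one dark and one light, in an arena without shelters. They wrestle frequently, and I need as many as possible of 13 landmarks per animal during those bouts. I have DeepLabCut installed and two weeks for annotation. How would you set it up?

Most people would choose multi-animal mode, but it drops keypoints when bodies tangle, and two weeks of labeling would barely change that. Use a single-animal project (`multianimal=False`), which outputs every named point. Build coat color into the names, such as `dark_nose` and `light_nose`, for 26 parts altogether. Annotate both animals in each frame, emphasizing wrestling, and add about 200 frames per round. Stop when the proportion of all hand-labeled points correctly recovered in held-out bouts levels off.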